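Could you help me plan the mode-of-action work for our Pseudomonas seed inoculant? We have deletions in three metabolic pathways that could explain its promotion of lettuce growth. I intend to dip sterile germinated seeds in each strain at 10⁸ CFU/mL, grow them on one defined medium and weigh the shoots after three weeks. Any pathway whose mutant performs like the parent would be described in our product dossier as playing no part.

The usual approach is a single dense dip, and its weakness is that a tie with the parent may not justify excluding a pathway. In Aedes aegypti larvae, E. coli mutants unable to degrade fatty acids look normal at 10⁸ CFU/mL but give fewer adults from about 10³ CFU/mL, even with normal growth and colonisation. The mass of added cells probably provides compensating metabolites. Whether lettuce behaves similarly is something to check before writing the dossier.

1. Take one mutant that appears to promote growth normally, and run it alongside the parent at both 10⁸ and about 10³ CFU/mL. This is the most important change, and it should come before any elaborate analysis of heavily inoculated plants.
2. Keep the medium and dipping procedure identical, house seedlings separately, and include a sterile dip as the control.
3. Plate the suspensions to verify both doses. The lower concentration is borrowed from mosquito rearing and may not suit a seed dip. If the parent gives no benefit there, work upwards to the lowest concentration at which it does so consistently.
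4. Compare mutant and parent shoot weights within each dose, with confidence intervals. Decide beforehand how much lost growth would matter.
5. Count viable bacteria in the medium and on washed roots. If the mutant is scarce, investigate its multiplication or root colonisation before claiming that the pathway promotes growth directly.
6. Complement any mutant that falls short, and check that the benefit returns.

If the pilot mutant lags only after the dilute dip, with normal counts, make that dip a standard part of your screening. For the dossier, exclude any of the three pathways only once its own low-dose interval also rules out an important loss of shoot weight, and name the doses and medium in the claim.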